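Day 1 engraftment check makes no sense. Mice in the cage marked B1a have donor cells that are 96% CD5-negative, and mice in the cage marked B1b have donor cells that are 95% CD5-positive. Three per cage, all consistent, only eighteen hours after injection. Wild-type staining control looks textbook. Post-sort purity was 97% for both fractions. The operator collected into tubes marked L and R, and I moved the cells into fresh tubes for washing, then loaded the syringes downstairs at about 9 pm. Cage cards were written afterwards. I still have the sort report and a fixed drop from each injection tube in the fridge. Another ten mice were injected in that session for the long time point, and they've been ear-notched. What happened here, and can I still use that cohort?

The two fractions, or their labels, were almost certainly swapped. Clean, reciprocal phenotypes after eighteen hours don't fit conversion, and your control clears the stain. The cohort is probably usable if you can establish who received what.

The likeliest slip is between the L and R tubes and your fresh tubes, followed by syringe loading or the cage cards. Check which gate went left on the sort report, then run both fixed drops today. They should still carry the sort antibodies, so compare their CD5 signals directly, since restaining fixed cells is less reliable.

If the drops are reversed, the swap happened before loading and should affect all sixteen mice alike. You can reassign the ten, provided your notes link each notch to a tube. If the drops are correct, the error came at loading or caging, and the ten may or may not share it, so don't simply flip their cards.

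Either way, keep them and count both donor subsets in each mouse by peritoneal lavage at the endpoint. Over weeks in lymphocyte-deficient hosts, B1a grafts can become mixed while B1b grafts stay mostly CD5-negative, so a mixture alone isn't grounds to relabel or exclude a mouse. This may not hold everywhere, so check it in recipients of known identity. Record the assignment rule now, apply it blind to the results, and exclude animals you can't trace. Repeat the transfer if many are untraceable or CD5 stability is itself your readout.

Next time, carry one colour per fraction from collection tube to syringe to a prewritten card.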